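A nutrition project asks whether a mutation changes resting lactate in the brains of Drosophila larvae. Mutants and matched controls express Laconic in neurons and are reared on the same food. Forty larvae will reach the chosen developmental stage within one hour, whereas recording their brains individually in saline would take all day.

Fix the PBS-dissected brains on schedule in ice-cold 4% paraformaldehyde, for one duration between 30 and 45 minutes. To see why, let f be the lactate-bound sensor fraction. Binding reduces FRET, so R = YFP/CFP falls as f rises. If fixation partly preserves conformation, then approximately R = a − bf, even after lactate escapes. Identical processing gives ΔR = −bΔf, preserving direction whenever b is positive, without live imaging. Support is limited to adult mushroom bodies, so first confirm that 40 mM lactate before fixation lowers larval R relative to PBS. Because b is unknown, concentrations remain undetermined.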